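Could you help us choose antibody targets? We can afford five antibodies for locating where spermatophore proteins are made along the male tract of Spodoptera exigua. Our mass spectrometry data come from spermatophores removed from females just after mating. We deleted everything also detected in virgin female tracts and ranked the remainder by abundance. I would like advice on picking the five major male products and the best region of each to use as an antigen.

Rebuild the ranking before ordering. Your subtraction may have removed major male products that females also make, while retaining proteins she secretes only during mating.

1. Pair virgins during the dark period, gently uncouple them after five minutes, and remove the female. The male goes on to complete his spermatophore externally, giving you much less exposure to her secretions.
2. Keep him in a clean cup and collect it when finished. Timing and yield are uncertain, so first practice on a few pairs, checking bulb, neck and filling against natural specimens. Discard incomplete or torn ones.
3. Snap-freeze promptly, extract with protease inhibitors, and search with semi-tryptic specificity.
4. Rank by abundance without subtraction. Favor candidates also present in virgin male tracts and your unfiltered dissection data. Check female tracts for possible carryover, since purity and equivalence to natural spermatophores remain unproven.
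5. Choose unique antigen regions that avoid apparent cleavage sites. Proteins can be cut even without the female, evidently by male proteases, and an antibody spanning a cut may miss the processed form.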